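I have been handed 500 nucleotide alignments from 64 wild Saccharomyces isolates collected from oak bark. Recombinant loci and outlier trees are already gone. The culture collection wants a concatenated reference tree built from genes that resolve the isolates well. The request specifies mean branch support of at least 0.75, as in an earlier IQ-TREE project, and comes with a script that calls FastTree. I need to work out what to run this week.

The same alignment will generally earn a higher mean support from FastTree's SH-like test than from IQ-TREE's SH-aLRT. If I run this script unchanged, 0.75 could wave through many genes that the earlier project would have rejected. Putting both outputs between zero and one does not fix that.

I'll replace the call with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and spread the genes across cores, narrowing the models with `-mset` if time gets tight. I'll average all internal supports per gene, including zeros, divide by 100, and look at the histogram before cutting at 0.75.

The evidence for the gap comes from closely related bacteria, so I don't know its size in yeast. Running the old script on a few dozen genes would show me.

For the reference tree, I'll use IQ-TREE with model selection and several independent searches, then compare it with a tree from all 500 genes. The collection will get both, along with the program, models, threshold and share of genes kept.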